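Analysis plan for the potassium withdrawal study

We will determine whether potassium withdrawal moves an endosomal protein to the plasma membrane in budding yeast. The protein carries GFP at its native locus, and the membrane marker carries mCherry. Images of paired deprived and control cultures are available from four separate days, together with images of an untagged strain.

Sporadic, tag-dependent surface rings are a concern with mTagBFP2 fusions and call for confirmation with another fluorophore. Our protein carries GFP, so the standard analysis will proceed without retagging.

We will set background from untagged cells and, blind to condition, count cells whose green rim coincides with the membrane marker. For each day, we will subtract the control fraction from the deprived fraction, then report the mean difference and its confidence interval. A consistent increase will be interpreted as relocalization of the fusion.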